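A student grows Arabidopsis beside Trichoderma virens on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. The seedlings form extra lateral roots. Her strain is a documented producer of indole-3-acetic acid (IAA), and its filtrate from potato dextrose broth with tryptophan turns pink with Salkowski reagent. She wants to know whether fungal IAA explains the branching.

IAA production depends on the medium. A known producer can yield no detectable IAA in dilute MS, even with ample tryptophan, while still stimulating lateral roots on it.

**1. Which cultures does she need?**

Above all, she needs cultures in her plate medium without agar, because the broth shows only what happens in rich conditions. She should grow the strain in both media for 48 hours, then divide each mycelium into fresh medium with or without 10 mM tryptophan for another 48 hours. Uninoculated flasks serve as blanks, and IAA-spiked medium checks recovery.

**2. How should she recognise IAA?**

Pink filtrate is insufficient because other indoles react. She should acidify 30 mL of filtrate to pH 3, extract with 15 mL of ethyl acetate in darkness, dry, and redissolve in 50 µL. She then runs 5 µL beside indole standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), sprays with van Urk and Salkowski reagents (1:3), and heats at 90°C for seven minutes.

Probable IAA matches the standard in position and colour and strengthens with tryptophan. In MS, T. virens can give a spot at the same height that differs in colour and weakens with tryptophan. She must also expose DR5::GUS auxin reporter seedlings to each extract for 24 hours, comparing leaf and root staining with solvent and IAA controls. Live co-culture is no substitute, since it can suppress the root tip signal while increasing branching.

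**3. What if only the broth extract is positive?**

The assays work and the strain can make auxin, but production on her plates is unsupported. She should test volatiles on divided plates, controlling for carbon dioxide. IAA is not excluded, because traces require mass spectrometry and living roots might induce production.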